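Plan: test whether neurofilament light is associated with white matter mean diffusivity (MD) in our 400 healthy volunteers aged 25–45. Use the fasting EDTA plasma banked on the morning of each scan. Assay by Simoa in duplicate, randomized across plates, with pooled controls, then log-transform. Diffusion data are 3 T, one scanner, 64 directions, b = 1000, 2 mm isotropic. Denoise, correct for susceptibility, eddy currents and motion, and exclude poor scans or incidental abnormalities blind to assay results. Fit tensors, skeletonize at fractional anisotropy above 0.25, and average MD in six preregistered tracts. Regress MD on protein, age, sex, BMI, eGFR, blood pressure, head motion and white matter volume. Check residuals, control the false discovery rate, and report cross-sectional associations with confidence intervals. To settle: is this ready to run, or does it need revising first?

The first thing to check is whether healthy young adults have enough circulating neurofilament light to measure. As a rough estimate, most will fall between 3 and 10 pg/mL, while Simoa quantification limits are around 1 pg/mL or lower, depending on the kit and dilution. That leaves reasonable headroom. Assay variation of roughly 5 to 10% is also well below the likely 30 to 50% spread between people, so it should weaken an association only slightly. EDTA plasma reads somewhat lower than serum, but you use one matrix throughout, and the protein tolerates frozen storage well.

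On the imaging side, white matter MD is roughly 0.0007 to 0.0008 mm²/s, so b = 1000 leaves about half the signal, comfortably above the noise floor in a typical 3 T acquisition. Cerebrospinal fluid diffuses about four times faster and could inflate MD in 2 mm voxels. However, skeletonizing above an anisotropy of 0.25 favors tract centers, atrophy is minimal at these ages, and you adjust for white matter volume. Crossing fibers complicate anisotropy much more than they do average diffusivity.

Timing also fits, since plasma neurofilament generally changes over days to weeks and your blood and scans are only hours apart. Age, dilution in a larger blood volume and renal clearance could each distort the relationship, but age, BMI and eGFR are already in the model, as is head motion.

The remaining concern is that the true association may be small in such a healthy group. With 400 people, you have roughly 80% power for a partial correlation of 0.14, or about 0.17 under strict correction for six tracts. Weaker effects could be missed, but your confidence intervals will show what remains plausible, and you are making no causal claim.

I would go ahead as planned. I am fairly confident that none of these risks is large enough to mislead you about the cross-sectional association you intend to report.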